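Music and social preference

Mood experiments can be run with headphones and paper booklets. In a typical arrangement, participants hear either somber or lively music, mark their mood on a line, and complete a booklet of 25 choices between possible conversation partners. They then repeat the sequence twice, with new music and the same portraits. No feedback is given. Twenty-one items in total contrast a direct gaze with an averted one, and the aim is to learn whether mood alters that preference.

Print all 21 gaze items in the first booklet, and specify its group difference in advance as the main test. Reserve the later booklets for secondary questions, accepting that mood effects there may look smaller.

The natural alternative, seven gaze items per booklet, relies on new music restoring the original bias. A repeated induction can keep moving the mark on the mood line while losing much of its hold over decisions. Equal allocation may therefore sacrifice a third to a half of the effect, with nothing in the ratings to reveal the loss.

If each booklet retains a fraction λ of the preceding booklet's effect, equal allocation yields R = (1 + λ + λ²)/3 of the starting value. Multiply the sample size by about 1/R² to compensate. An assumed λ of 0.6 gives R near 0.65 and more than doubles the sample.

Retention is poorly established, particularly for music. Examine it by rotating gaze items among pilot booklets and graphing the choice difference for each. Distribute the items in the final design if that difference holds steady or its time course is the question.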